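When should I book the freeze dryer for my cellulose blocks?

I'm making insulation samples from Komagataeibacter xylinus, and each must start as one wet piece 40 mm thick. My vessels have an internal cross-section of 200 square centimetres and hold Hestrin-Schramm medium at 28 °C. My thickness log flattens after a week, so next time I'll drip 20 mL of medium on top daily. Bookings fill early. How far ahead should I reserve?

Allow roughly seven to eight weeks, provided you anchor the first pellicle. Your 20 mL is only 1 mm of depth, but that can still flood a floating pellicle as it gets heavier. Another then grows above it, and you could reach your booking with a heap of separate sheets.

Hang woven stainless mesh rigidly and level from the rim, and add inoculated medium until the meniscus meets it. Buy an aperture near 1 mm so the cellulose grows in yet peels off. It just sits on 0.2 mm mesh, while 2 mm holds so tightly that you sacrifice more of the block. This sizing is approximate, so confirm the grip early.

After the pellicle forms, start your feeds (millilitres = 0.1 × area in square centimetres). Leave the mesh where it is, with headroom for all the additions. Expect a little under 1 mm of growth daily, and adjust the date from your log. If liquid gaps appear, inspect attachment first, then cut the feed if pooling persists. Before drying, slice a washed block vertically to confirm that nothing slides apart.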